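Four days into inflammation, a mouse with sluggish macrophages can have a normal number of them in its abdomen, possibly because they both arrive and leave slowly. A head count reflects the balance of gains and losses, so equal counts can conceal unequal traffic.

Exercise.

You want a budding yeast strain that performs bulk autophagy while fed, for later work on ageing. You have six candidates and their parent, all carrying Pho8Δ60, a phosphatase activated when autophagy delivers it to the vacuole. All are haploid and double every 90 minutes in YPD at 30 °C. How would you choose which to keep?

Solution. The reporter, like the head count, measures a stock, and stocks stay low when losses are rapid. Enzyme activation matches macrophage arrival, while dilution through growth probably supplies the departure. An active candidate could therefore read like its parent and be thrown away, even with a working starvation control. Unlike the mice, these strains need no difference in losses to look alike: equal dilution squeezes both towards background. The remedy is to reduce that loss.

Reject no candidate until you have arrested division. Add one volume of fresh 2 M hydroxyurea to nine of culture, giving 200 mM. Rapamycin won't do, because it inhibits TORC1 and induces autophagy itself. Assay at zero, four and eight hours, and keep candidates whose protein-normalised activity rises while the parent's holds steady.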